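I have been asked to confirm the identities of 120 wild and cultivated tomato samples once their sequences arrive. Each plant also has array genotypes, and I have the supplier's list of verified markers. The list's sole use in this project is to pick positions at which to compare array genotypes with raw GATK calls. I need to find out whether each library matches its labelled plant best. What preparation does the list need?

I would hard-filter these markers against our own calls if they were going to train GATK's variant recalibration, since uncleaned training can let a noisier set of tomato SNPs through. But this list trains nothing. It only supplies positions for a direct comparison, where a badly called site adds a few mismatches and has no influence on other sites. I'll use the list as supplied, calculate the fraction of matching nonmissing genotypes for every library and plant, and flag libraries whose best match carries another label.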